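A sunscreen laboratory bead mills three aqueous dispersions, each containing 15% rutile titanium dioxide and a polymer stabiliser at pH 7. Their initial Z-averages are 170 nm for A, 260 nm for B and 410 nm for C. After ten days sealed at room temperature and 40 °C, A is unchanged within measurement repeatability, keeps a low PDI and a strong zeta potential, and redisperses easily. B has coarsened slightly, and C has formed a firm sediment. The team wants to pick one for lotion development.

Take dispersion A forward, on the strength of the usual size and redispersion measurements.

**Question 1. When would choosing the finest, steadiest candidate be unsafe, and is it unsafe here?**

It is unsafe when a crystalline solid dissolves appreciably in its vehicle, as some milled drugs do. Small particles are more soluble than large ones, so they dissolve and feed growing crystals, particularly in the warm. Sparse needles can then escape light scattering, and microscopy has to precede any ranking. Here the solid is rutile, which is practically insoluble in neutral water at these temperatures. There is no meaningful pool of dissolved material to carry growth, so A's fineness does not expose it to that failure.

**Question 2. How should the comparison be completed?**

The relevant risks are aggregation and caking, which the routine tests address. Redisperse every sample with the same number of inversions, and check the bottom of the container for residue. Dilute in a medium that matches the vehicle's pH and ionic strength. Measure Z-average and PDI in replicate, and compare each with its starting value, using the repeatability to judge whether a change is real. Measure zeta potential under matched conditions. Then prefer the candidate that meets the size specification, changes least and leaves no cake. A does best, since B is drifting and C has packed down. No screen for needles or saturated diluent is needed to reach this decision.

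**Question 3. What can be reported, and what comes next?**

The team can report that A showed no detectable change in mean size and remained redispersible over ten days at both temperatures. They should prepare it again independently to confirm that the result repeats. They should then test it in the lotion, where salts and emulsifiers may cause flocculation, and begin longer storage, because ten days does not establish shelf life.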